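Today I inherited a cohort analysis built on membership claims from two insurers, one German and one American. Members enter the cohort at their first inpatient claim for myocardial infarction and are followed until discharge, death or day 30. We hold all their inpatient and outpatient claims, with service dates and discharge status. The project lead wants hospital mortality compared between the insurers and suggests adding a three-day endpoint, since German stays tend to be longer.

Entry to this cohort depends on an inpatient bill, so I need to know who never gets one. A German member who dies soon after arrival normally generates an inpatient claim. An American member with the same course may generate only an outpatient claim and never enter. Such patients are rare among cases, but every one is a death, and they could make up around a tenth of the deaths. The German insurer would look worse for recording them. A three-day endpoint would probably magnify the bias, because arrival-day deaths would weigh more heavily.

I will work in this order.

1. I will ask each insurer how deaths before admission are billed, then tabulate deaths by length of stay, looking for a shortfall on day zero.
2. I will calculate conventional mortality, D/N, from inpatient cases, N, and their hospital deaths within 30 days, D.
3. Wherever inpatient claims omit them, I will search outpatient claims for emergency deaths without admission that have infarction listed first, E, and calculate (D + E)/(N + E). I will not add transferred patients, who should have an inpatient claim elsewhere, or people sent home, whose infarction was probably ruled out.
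4. As a check, I will return to the inpatient cohorts and remove all same-day stays, N0, including their deaths, D0, for both insurers. That gives (D − D0)/(N − N0). I will identify them by dates, since billed days may be rounded up.
5. I will standardize every version by age and sex, retain transfers throughout, and report the ratios together.
6. I will see whether the corrections agree and whether adding E brings the day-zero shares closer, then repeat within ST-elevation infarction.

Support for this approach is narrow, so those checks matter for our insurers. Any gap left could still come from severity, coding, length of stay or deaths before reaching hospital.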